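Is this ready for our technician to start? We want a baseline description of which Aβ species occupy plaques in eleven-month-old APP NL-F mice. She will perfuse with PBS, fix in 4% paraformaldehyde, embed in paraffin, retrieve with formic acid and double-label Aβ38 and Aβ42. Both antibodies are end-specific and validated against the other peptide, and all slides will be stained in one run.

Cross-reactivity is what people normally query, and your validation answers it. I would look harder at taking an inventory after processing that may not spare every item equally. Whatever survives best then seems to dominate, while a poorly preserved component appears never to have been there.

In NL-F mice, paraformaldehyde followed by formic acid can leave Aβ38 undetectable while Aβ42 changes little, probably because the plaques are insufficiently fixed. Your slides could look excellent and still tell you, wrongly, that these plaques lack Aβ38.

Please change the fixation before she begins. Bouin's fluid gives solid plaques and can reveal the Aβ38 that paraformaldehyde misses. Use saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1, never letting the picric acid dry, as it becomes explosive. Immerse for one day straight after perfusion. Have her fix the opposite hemisphere in paraformaldehyde in a few mice and image the pairs identically, so you can see which features depend on fixative.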